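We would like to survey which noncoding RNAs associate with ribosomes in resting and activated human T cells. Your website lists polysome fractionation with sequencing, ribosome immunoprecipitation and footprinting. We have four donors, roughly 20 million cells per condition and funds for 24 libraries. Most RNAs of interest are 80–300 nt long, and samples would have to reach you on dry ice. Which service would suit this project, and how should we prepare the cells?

We recommend polysome fractionation with sequencing. Footprinting digests your RNAs, while immunoprecipitation cannot separate monosomes from polysomes, although it is a useful fallback for low yields.

Four donors, two conditions and three samples (input, pooled 40S–80S and polysomes) make 24 libraries. Request rRNA depletion and a structure-tolerant preparation retaining 80–300 nt RNAs, without poly(A) selection.

Treat cells with 100 µg/mL cycloheximide for five minutes at 37°C, wash in ice-cold PBS containing it, and remove any activation beads. Snap-freeze drained pellets in liquid nitrogen, store at −80°C and ship together on dry ice.

Resting T cells have few polysomes, so keep each 20 million cell sample whole and send a spare resting pellet first to check yield. If it is low, pool all ribosomal fractions in both conditions.

Loosely bound RNAs can detach in gradients, so first pilot 0, 0.5, 1 and 2% formaldehyde on spare cells before freezing (ten minutes, room temperature, then 100 mM glycine). We would sonicate, fractionate and reverse crosslinks, choosing the dose by lysis efficiency and candidate retention against an unrelated RNA.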